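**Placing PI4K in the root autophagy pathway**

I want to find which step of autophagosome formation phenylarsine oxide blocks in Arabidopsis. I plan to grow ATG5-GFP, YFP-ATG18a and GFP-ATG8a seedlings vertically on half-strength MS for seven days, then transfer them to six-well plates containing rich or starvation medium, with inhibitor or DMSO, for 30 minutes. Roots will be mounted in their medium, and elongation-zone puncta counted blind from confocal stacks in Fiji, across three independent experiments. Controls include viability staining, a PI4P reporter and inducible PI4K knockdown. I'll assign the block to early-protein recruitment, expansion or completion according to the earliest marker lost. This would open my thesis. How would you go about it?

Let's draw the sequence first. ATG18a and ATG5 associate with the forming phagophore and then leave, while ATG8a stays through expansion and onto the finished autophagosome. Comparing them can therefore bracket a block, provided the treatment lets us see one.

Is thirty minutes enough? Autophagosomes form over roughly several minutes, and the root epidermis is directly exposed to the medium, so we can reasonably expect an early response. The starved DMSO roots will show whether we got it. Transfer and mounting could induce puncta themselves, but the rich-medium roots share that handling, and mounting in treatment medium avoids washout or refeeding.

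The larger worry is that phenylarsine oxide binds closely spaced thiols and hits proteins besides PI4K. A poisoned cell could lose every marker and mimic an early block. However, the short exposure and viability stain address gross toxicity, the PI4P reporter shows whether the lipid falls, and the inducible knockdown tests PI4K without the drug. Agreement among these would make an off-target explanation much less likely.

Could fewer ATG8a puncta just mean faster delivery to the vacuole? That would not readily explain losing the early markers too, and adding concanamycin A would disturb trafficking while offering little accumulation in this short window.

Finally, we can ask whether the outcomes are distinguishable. Picture two cells. In one, ATG5 and ATG18a never reach a membrane. In the other, they bind normally, but each structure stalls while it holds too few molecules to stand out from the background. Both cells could show diffuse fluorescence, and our rule would call both recruitment failures, although the second has an expansion defect. Images alone would let us say only that the drug prevents detectable puncta.

What differs between those cells is whether the proteins are attached to membranes, and a centrifuge can test that. Before assigning a step, I would fractionate rich, starved and starved-plus-inhibitor roots at the same 30 minutes, without detergent, at 100,000 × g or more. We would blot total, soluble and pellet samples for both early proteins and fraction markers, and also measure lipidated ATG8 on a urea gel. Depletion from the pellet with unchanged totals would support failed recruitment or retention. Persistence there with less lipidated ATG8 would suggest a block after binding, at or before lipidation.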